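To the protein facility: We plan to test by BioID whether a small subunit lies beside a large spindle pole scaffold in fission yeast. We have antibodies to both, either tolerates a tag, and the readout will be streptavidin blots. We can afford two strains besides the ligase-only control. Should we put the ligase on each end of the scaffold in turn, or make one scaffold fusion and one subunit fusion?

Thanks for asking before you clone. Both strains in your first design depend on the same protein doing something beyond being nearby. Whenever detection adds a condition of its own, true cases that fail it are counted as absent.

Bacterial geneticists meet this when they track gene duplications with an adjacent fluorescent marker. A duplication shows only if it includes the marker, so those that stop short pass as single copies.

Your added condition is that the subunit accepts biotin. If it does so poorly, both scaffold strains could miss it, and their agreement would persuade you that the proteins lie apart. I can only suspect this for your subunit, but it happens with Dictyostelium γ-tubulin, which stays faint even when it carries the ligase and labels adjacent scaffolds strongly.

Since substrate quality can override proximity, make one fusion of each protein. Run each sample in a broad lane, cut the blot into strips, probe separately with streptavidin and your antibodies, and realign them. Strong labelling above the control in either direction supports proximity, while two negatives remain inconclusive. If the subunit is missed as a neighbour but labels itself well, consider tag position or abundance. If it labels the scaffold well and itself weakly, keep the strain and treat the subunit as a probable poor substrate.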